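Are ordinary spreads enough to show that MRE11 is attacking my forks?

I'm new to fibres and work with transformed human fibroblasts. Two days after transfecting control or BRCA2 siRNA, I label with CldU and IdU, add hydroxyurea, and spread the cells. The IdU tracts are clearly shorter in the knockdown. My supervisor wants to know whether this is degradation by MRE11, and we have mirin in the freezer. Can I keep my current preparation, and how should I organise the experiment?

Yes, keep your preparation. The case in which it misleads is when resection takes just one labelled strand, leaving the other to stain at its original length. This seems to occur with RAD52 inhibition, and it is worth suspecting whenever nascent single-stranded DNA builds up while tracts stay long. You would then treat permeabilised cells with S1 nuclease to remove the survivor.

You are depleting BRCA2, however. Both nascent strands are lost in that background, and you can already see the shortening. You don't need S1 to detect it.

1. Transfect enough dishes to give each siRNA three treatments: no stall, hydroxyurea with vehicle, and hydroxyurea with mirin. Confirm the knockdown by western blot.
2. Give equal pulses of CldU and IdU, such as 30 minutes apiece, washing with warm medium after each.
3. Collect the unstalled cells immediately. Keep the others in 2 mM hydroxyurea for four hours, with vehicle or 50 µM mirin.
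4. Harvest into cold PBS, lyse a small drop on each slide, and tilt to spread the DNA. Air-dry and fix in 3:1 methanol and acetic acid.
5. Denature with acid, block, and stain both analogues with your usual antibodies.
6. Code the slides and measure well-separated fibres that carry both colours. Record IdU length and the IdU/CldU ratio.
7. Repeat with independent transfections and compare the medians from each repeat, since fibres from one dish are not biological replicates.

You are looking for knockdown tracts that shorten upon stalling, beyond any change in the control, and recover with mirin. That supports MRE11-dependent degradation, and you can report it as such. The unstalled samples show whether the tracts were simply shorter to begin with. If the rescue is partial, say so, because inhibition may be incomplete and other nucleases can contribute.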